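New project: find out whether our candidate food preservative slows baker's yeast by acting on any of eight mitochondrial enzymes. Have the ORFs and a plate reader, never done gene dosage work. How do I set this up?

Overexpress each enzyme and ask whether the cells tolerate more preservative, then check whether lowering its dosage makes them more sensitive. A real target often shifts both ways.

Start by comparing the parent's dose response on glucose and on 3% glycerol. Yeast can ferment glucose without much of its mitochondrial metabolism, so greater sensitivity on glycerol points toward respiration and makes that your screening medium.

- Clone each ORF into a 2-micron URA3 vector such as pRS426, with about 500 to 1,000 bases upstream and 300 downstream. For bare ORFs, use a vector with a TEF1 promoter and a terminator. Keep tags C-terminal to preserve mitochondrial import.
- Transform a ura3 strain, including empty vector as your control, and keep three or four independent transformants each. BY4741 matches the deletion collections, while W303 makes fewer petites. BY4741's defect in the respiratory regulator Hap1 also mildly weakens its mitochondria, which can expose a rescue that W303 hides, as with ferredoxin under copper stress. That may not hold for your compound, so pilot your likeliest target in both.
- Grow in SC-Ura, buffered to your food's pH, since weak acid preservatives depend strongly on it.
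- Test about seven twofold doses around the half-inhibitory concentration, plus untreated, with equal solvent throughout.
- Inoculate 150 to 200 µL at OD600 0.05 from growing cultures. Read every 15 minutes at 30°C with shaking, for 24 to 48 hours on glucose or about 72 on glycerol. Fill the edge wells with medium to limit evaporation.

Normalize each strain's growth rate to its own untreated rate, since overexpression alone can slow growth, then fit IC50s across three separate days. An unrelated inhibitor will expose general stress resistance. ERG11 overexpression with fluconazole makes a good positive control while you learn the assay.

For reduced dosage, compare heterozygous deletion diploids with their parent, BY4743. If you can get those strains, start there, as they need no cloning. They're also better for multisubunit enzymes, where one extra subunit rarely raises activity.

Confirm hits by assaying the enzyme with the compound added directly. A negative doesn't exclude a target, so check that activity actually rose. If all eight are negative, try a genome-wide deletion screen.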